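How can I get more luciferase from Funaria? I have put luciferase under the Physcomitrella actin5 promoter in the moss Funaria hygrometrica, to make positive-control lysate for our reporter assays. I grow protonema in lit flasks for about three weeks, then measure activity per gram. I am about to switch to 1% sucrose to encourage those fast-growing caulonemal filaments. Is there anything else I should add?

I would leave the sucrose out. In illuminated Physcomitrella using that promoter, 1% sucrose or glucose can wipe out most recombinant protein within three weeks, and glucose buys no meaningful growth. Auxin also promotes caulonema yet boosts product, so the filaments themselves promise nothing.

Try sugar-free medium with and without 10 µM 1-naphthaleneacetic acid, three flasks each, and compare activity per gram times harvested weight. Neither effect is established for Funaria. To check, run sucrose flasks alongside for the full three weeks, since week one can look deceptively normal.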